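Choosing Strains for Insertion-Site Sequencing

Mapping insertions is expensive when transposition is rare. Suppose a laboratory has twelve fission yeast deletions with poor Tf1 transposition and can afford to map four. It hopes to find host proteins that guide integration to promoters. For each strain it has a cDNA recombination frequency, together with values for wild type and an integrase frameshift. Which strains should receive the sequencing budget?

The shortlist depends on knowing how much recombination a strain would retain if only integration failed. Such a strain still contains integrase, which promotes recombination even when it cannot catalyze insertion. The frameshift lacks this contribution and retains a little under half of wild-type recombination, whereas stable, inactive integrase supports about two-thirds. A deletion matching the frameshift is thus about a third short, and sequencing it could spend the budget on a defect in cDNA supply.

Before choosing, repeat the assay in liquid culture with several active-site mutants confirmed to make normal protein and no insertions. Count recombinants per viable cell and normalize to wild type. Call the active-site mean B, and calculate R/B for each deletion's value R. Keep strains whose R reaches a cutoff slightly below B. Let your own allele and replicate scatter set that margin, since the two-thirds estimate comes from few alleles.

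Next, remove strains with Gag or integrase reduced twofold or more, and check mature cDNA by DNA blot. Sequence the survivors, even if fewer than four remain, treating them as late-step candidates whose direct role is unproven.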